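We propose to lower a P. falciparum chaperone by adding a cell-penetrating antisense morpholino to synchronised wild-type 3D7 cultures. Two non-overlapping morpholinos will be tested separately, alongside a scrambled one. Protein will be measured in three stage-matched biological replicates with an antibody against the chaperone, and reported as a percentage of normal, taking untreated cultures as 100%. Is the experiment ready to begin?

Off-target activity is the customary objection, and the two independent morpholinos and scrambled control address it. I looked longer at the decision to call an untreated culture normal. In many conditional systems, cells must first be rebuilt to make them responsive, and the rebuilding can displace the starting level. An HA-glmS insertion, for instance, can raise expression by an unknown mechanism, so that much of the apparent knockdown merely removes a surplus.

That error requires a reference that has been changed beforehand. Here the cultures are wild-type 3D7, and the entire intervention arrives with the treatment. The untreated flask is the parent strain, so a band at 30% of its signal does represent 30% of normal.

I recommend proceeding as written. Normalise each band to its loading control, divide treated by untreated, and report that percentage with its uncertainty across the three replicates.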